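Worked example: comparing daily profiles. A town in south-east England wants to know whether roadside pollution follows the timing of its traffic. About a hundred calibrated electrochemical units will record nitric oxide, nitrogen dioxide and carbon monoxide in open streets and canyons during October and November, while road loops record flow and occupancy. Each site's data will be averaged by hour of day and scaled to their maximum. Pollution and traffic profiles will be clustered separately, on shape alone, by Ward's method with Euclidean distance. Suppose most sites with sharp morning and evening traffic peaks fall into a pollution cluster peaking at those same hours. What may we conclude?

I picture a nitric oxide molecule leaving an exhaust pipe in the morning rush. It reaches a roadside sensor within seconds to minutes, and on the way it may meet ozone and become nitrogen dioxide, typically in about a minute or a few. In a canyon it may circulate for several minutes more before escaping. Carbon monoxide makes the same journey essentially unchanged, and the sensors respond within about a minute. To displace a peak in an hourly profile, these delays would have to approach an hour, so I expect the signal to retain the timing of emission. Conversion changes the balance of the nitrogen oxides, but both are measured.

Next I consider the air that receives the molecule. Autumn mornings and evenings often have shallow mixing, while midday air dilutes emissions more effectively, and domestic heating adds some pollution at similar hours. These influences can sharpen the twin peaks and prolong the evening one. To replace traffic as the explanation, though, they would have to dominate concentrations only metres from the exhausts. That is unlikely, especially for nitric oxide, and stable air alone would favour accumulation overnight, when traffic is light.

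At the electrode, temperature, humidity and ozone can also affect the reading. Their daily cycles mostly have one broad maximum or minimum, however, so residual errors in calibrated units are unlikely to manufacture two sharp peaks at the hours independently recorded by the road loops.

I would conclude that, at most sites with pronounced rush hours, roadside pollution follows the daily timing of traffic during these autumn months, consistent with traffic being a major driver of that pattern. Clustering scaled profiles suits this question, because Euclidean distance is sensitive to when the peaks occur. Since scaling removes magnitude, the finding concerns timing and does not say how polluted each street is or what fraction of its pollution comes from traffic.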